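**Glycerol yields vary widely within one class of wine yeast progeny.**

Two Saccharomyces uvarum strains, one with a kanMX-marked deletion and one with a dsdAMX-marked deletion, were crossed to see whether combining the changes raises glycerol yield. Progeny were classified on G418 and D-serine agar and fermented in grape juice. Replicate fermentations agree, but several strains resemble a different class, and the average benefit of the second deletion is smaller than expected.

**Possible cause.** Some strains may be misclassified at the dsdAMX locus. D-serine plates can mislead much more often than antibiotic plates, and mixing classes pulls their means together. Correct control patches and Mendelian ratios do not clear the plates, because controls cover few backgrounds and opposing errors balance. Replating can simply reproduce the mistake.

**Remedy.** Determine that locus by colony PCR in every fermented stock. Testing only the odd strains would bias the corrections toward your expectations. Use a shared flanking primer with one primer in the cassette and one in the native gene, giving two distinct sizes. Run each parent and a no-template blank. An absent band calls for another reaction, while two bands call for restreaking and a ploidy test.

Sample about 30 strains across classes for kanMX PCR, and test the rest if any miscall is confirmed. Settle conflicts from single colonies, retain both sets of calls, and recalculate yields from final genotypes, omitting unresolved strains.

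**Limits.** Support for this weakness is narrow, and its cause is uncertain. Count plate–PCR mismatches in your own material. If there are none, investigate other sources of variation, such as segregating background alleles.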